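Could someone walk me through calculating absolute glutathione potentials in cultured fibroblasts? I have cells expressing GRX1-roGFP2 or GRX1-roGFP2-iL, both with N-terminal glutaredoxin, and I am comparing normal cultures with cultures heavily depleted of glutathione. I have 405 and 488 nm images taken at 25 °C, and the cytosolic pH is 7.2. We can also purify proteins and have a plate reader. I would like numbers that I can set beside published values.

The choice that is easiest to get wrong is the midpoint, which must belong to your exact construct. People often use −280 mV for GRX1-roGFP2, reasoning that an enzyme only speeds equilibration. Joining it to the sensor makes a different protein, though, and the midpoint can end up some 10 mV more negative. Using −280 mV then biases every absolute value toward oxidation.

1. Pick a sensor with a midpoint within about 30 mV of the potential you expect. Use GRX1-roGFP2 for normal cultures and the iL version for severe depletion.

2. Titrate each purified fusion next to its free counterpart, allowing 2–3 hours in degassed buffer at pH 7.0. Set the potentials with reduced/oxidized DTT (standard potential −323 mV) for roGFP2, and dihydrolipoate/lipoate (−290 mV) for roGFP2-iL.

3. Subtract background and convert each 405/488 ratio using OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Get Rred with DTT and Rox with H₂O₂. The factor k is the 488 nm intensity when oxidized divided by that when reduced. Measure all three separately for purified protein and for cells.

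4. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] to the titrations. If the fusion's curve reproducibly lies further negative, trust it. If you cannot titrate, use −290 mV for GRX1-roGFP2 and −243 mV for GRX1-roGFP2-iL.

5. Put cellular OxD into that equation and subtract 59.16 × (pH − 7), which is 11.8 mV for you. For instance, GRX1-roGFP2 at 15% oxidation would mean about −324 mV.

6. Near 10% or 90% oxidation, cross-check with a sensor of overlapping range, using its own midpoint.

The evidence for the shift is sparse, its mechanism is unproven, and the smaller iL shift is about as large as its uncertainty, so your own titration is worthwhile. Other linkers or orientations need their own. Report your midpoints and pH, and check which ones the published values assumed.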